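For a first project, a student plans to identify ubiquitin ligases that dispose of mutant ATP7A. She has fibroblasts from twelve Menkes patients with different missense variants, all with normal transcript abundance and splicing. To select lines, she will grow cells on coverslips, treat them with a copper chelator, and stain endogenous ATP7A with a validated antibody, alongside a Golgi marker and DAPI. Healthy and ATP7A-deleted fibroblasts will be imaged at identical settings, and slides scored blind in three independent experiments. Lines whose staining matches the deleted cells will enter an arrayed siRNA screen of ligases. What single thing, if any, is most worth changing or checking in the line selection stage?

The screen needs lines in which ATP7A is made and then destroyed. Normal transcript abundance and splicing remove the main RNA explanations for missing protein, and missense changes rarely prevent translation. Deleted cells define background, while identical settings, blinding and repetition make scoring error unlikely.

The newly made protein enters the endoplasmic reticulum and, if it folds, travels to the trans-Golgi network. Copper can send it onward to vesicles and the plasma membrane, but chelation should largely prevent this, concentrating normal protein into a bright perinuclear patch. A misfolded variant has other possible fates. It may be extracted and degraded, which is the desired phenotype, or it may persist in the reticulum, from which chelation will not release it. Endogenous ATP7A is not abundant, and the same amount spread through the reticulum of a large, flat fibroblast can be hard to distinguish from background. Antibody validation and the healthy control establish detection of concentrated protein, but not of dispersed protein. The Golgi marker cannot resolve this, because both fates leave the Golgi empty.

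A substitution could also spoil the epitope, although this should affect only variants in or near the antibody's binding region, which can be read from the known sequences. Dispersal could affect any of the twelve lines.

The substantial risk is therefore that a line scored as empty contains stable, mislocalised ATP7A, leaving the ligase screen with little degradation to reverse. The one check worth adding is an immunoblot of whole-cell SDS lysates from candidate lines, with and without a short proteasome inhibitor treatment, beside the healthy and deleted controls. Whole lysates avoid discarding poorly soluble protein in a pellet. Lines should advance when total ATP7A is clearly reduced and rises on inhibition.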